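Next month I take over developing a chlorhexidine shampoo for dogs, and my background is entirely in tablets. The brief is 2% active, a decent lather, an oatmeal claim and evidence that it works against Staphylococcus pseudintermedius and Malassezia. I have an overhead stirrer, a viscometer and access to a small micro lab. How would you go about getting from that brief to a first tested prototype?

I would build a simple nonionic and amphoteric base and test it early against a marketed 2% shampoo. Chlorhexidine is cationic, so avoid sulfate surfactants, carbomer and xanthan, which bind it, and salt thickening, which can precipitate it.

First confirm that the brief means 2% chlorhexidine digluconate, and check the regulatory route, since these claims can make it a veterinary medicine. Then try 500 g batches containing, by weight:

- About 10% of the 20% digluconate solution, corrected for assay and density.
- Cocamidopropyl betaine at 15% as supplied, in a low-salt grade.
- Lauramine oxide at 5% and decyl glucoside at 4%, both as supplied, for lather.
- Glycerin at 2%, hydroxyethylcellulose at 0.8% and phenoxyethanol at 0.7%.
- Liquid oat extract at 1%. Use colloidal oatmeal if the claim requires it, but watch for settling.
- Purified water to 100%, with lactic acid to pH 5.5 to 6.5.

Hydrate the cellulose fully, stir in the surfactants slowly, add the remaining excipients and adjust the pH. Add chlorhexidine last, recheck the pH and let it deaerate overnight. Make a chlorhexidine-free placebo and an oat-free version too.

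Aim for roughly 2,000 to 5,000 mPa·s at a fixed spindle, speed and temperature, and compare lather by shaking dilutions in a stoppered cylinder.

Run suspension kill tests on all three and the benchmark at a 1 in 10 dilution for 5 and 10 minutes, using EN 1656 and EN 1657 as guides. Validate a lecithin and polysorbate 80 neutralizer first, because carryover exaggerates kill. Order strains now, choosing Malassezia pachydermatis, which grows on Sabouraud agar in about three days at 32°C.

If kill is weak, reduce the surfactant, since micelles can trap the active. If it stays weak, test chlorhexidine alone at the same concentration and pH, then add the excipients back singly to see whether any suppresses it. If only Malassezia falls short, discuss 3% chlorhexidine or adding 2% miconazole.

Put the winner at 4, 25 and 40°C, following appearance, pH, viscosity, assay and 4-chloroaniline. Complete a preservative challenge and a skin and eye safety assessment before washing any dogs.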